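When a search comes up empty, where should you look next?

In crude preparations of algal oil droplets, keeping only enriched proteins can discard a real coat protein, possibly because it leaks into the control fractions. Admitting abundant proteins too, and checking their location by microscopy, gives it another chance.

In genome sequencing, a filter on read depth can suppress a true large deletion, perhaps because coverage is patchy. Relaxing the filter and inspecting the reads can recover it. Both searches leave atypical positives among their rejects.

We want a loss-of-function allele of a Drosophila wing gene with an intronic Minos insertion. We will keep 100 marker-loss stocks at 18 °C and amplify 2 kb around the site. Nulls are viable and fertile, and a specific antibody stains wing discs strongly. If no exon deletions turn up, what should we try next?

This search also recognises just one form of success, and so could miss others.

| Search | Requirement | Overlooked |
|---|---|---|
| Droplets | Enrichment | Unenriched coat protein |
| Genome | Sufficient depth drop | Deletion missing the cutoff |
| Flies | Shortened band | Small or distant lesion |

Starting new crosses could therefore mean abandoning an allele already in hand. Finer sizing won't reveal changes outside the product, so use an independent assay.

Minos lines can lack detectable protein despite complete excision and intact exons, although only one such allele supports this. Validate the antibody on a null, then stain homozygotes from all 100 stocks with positive and null controls. Keep reproducibly weak lines that fail to complement a deficiency, and sequence their whole locus, introns included, against the parental chromosome.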